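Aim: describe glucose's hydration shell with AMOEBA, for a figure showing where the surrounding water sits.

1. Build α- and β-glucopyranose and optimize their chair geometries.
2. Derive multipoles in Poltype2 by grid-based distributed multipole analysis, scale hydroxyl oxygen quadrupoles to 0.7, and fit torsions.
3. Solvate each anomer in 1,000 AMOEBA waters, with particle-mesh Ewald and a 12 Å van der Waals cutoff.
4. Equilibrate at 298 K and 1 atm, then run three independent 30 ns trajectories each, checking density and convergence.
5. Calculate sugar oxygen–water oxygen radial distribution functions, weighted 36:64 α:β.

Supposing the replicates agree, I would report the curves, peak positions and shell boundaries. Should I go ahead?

First we check whether the shell fits in the box. A thousand waters occupy roughly 30,000 cubic ångströms, giving a cube about 31 Å across. Half of that is 15.5 Å, comfortably above the 12 Å cutoff. Glucose extends roughly 4 Å from its center and two hydration layers add about 6 Å, so we still have bulk-like water between periodic images.

Next we compare the clocks. Water around a hydroxyl exchanges in roughly picoseconds to tens of picoseconds, so 90 ns per anomer renews the shell thousands of times. The hydroxymethyl group turns more slowly, on roughly a nanosecond scale, but that still gives many transitions, and poor sampling should show up as disagreement around O6. Ring flips may be missed, but the usual chair overwhelmingly dominates. Anomer interconversion takes minutes to hours, so separate simulations weighted 36:64 are appropriate.

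The quadrupole scaling deserves a look, because agreeing replicates cannot expose a shared parameter error. Reducing hydroxyl quadrupoles is an ordinary AMOEBA adjustment, in keeping with its water model, and here the torsions are fitted afterward. It could affect peak heights and hydrogen-bond angles somewhat. The first peak, at roughly 2.8 Å, is strongly constrained by short-range repulsion, so we would expect little movement there. That degree of model dependence is acceptable for a description explicitly made with AMOEBA.

Finally, radial curves average over direction, and the sugar itself blocks some space around each oxygen. That would matter if we were assigning three-dimensional water sites or reading peak heights as binding strengths. You propose to report curves, peak positions and shell boundaries, which are the distance information these functions provide.

I would go ahead as planned. I am fairly confident that the remaining risks are too small to mislead in this descriptive figure.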